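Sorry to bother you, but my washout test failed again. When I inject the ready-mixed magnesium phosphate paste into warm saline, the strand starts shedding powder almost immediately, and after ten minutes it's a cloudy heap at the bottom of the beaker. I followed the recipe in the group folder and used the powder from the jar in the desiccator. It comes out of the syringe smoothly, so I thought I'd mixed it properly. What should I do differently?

Try a stiffer paste first. The likeliest problem is that the carrier dissolves away before the cement can set, and a paste with too much liquid still injects beautifully. Make three small portions with about 10, 20 and 30% more solids, keeping their proportions the same, and use the stiffest one you can comfortably extrude.

Alongside that, check that it sets at all by leaving a little in a mould against a wet sponge at 37 °C. If it hardens in the expected time, you only need better cohesion. Should extra solids not be enough, blend in about 0.5 to 1% by weight of hydroxypropyl methylcellulose or carboxymethylcellulose, which gels at the surface and holds the strand together, though it may slow setting. Replacing about a quarter of a coarse magnesium phosphate with 3 to 4 µm powder can also help. Don't mill it all finer if yours is a glycerol-based struvite paste, since fines favour the lower hydrate, dittmarite, probably by restricting water entry.

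If it stays soft, suspect the jar. It could hold unfired, very coarse or moisture-damaged powder, or plain magnesium phosphate when the recipe assumes the setting salt is already blended in. Ask whoever made it, and repeat with a batch known to work and finely ground salt. XRD will confirm the powder's identity if doubt remains.

For the test itself, lay the strand gently on the bottom in still saline at 37 °C, since dropping or stirring can break up a good paste. It's also worth watching a colleague make it once, as written recipes often leave out a step.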